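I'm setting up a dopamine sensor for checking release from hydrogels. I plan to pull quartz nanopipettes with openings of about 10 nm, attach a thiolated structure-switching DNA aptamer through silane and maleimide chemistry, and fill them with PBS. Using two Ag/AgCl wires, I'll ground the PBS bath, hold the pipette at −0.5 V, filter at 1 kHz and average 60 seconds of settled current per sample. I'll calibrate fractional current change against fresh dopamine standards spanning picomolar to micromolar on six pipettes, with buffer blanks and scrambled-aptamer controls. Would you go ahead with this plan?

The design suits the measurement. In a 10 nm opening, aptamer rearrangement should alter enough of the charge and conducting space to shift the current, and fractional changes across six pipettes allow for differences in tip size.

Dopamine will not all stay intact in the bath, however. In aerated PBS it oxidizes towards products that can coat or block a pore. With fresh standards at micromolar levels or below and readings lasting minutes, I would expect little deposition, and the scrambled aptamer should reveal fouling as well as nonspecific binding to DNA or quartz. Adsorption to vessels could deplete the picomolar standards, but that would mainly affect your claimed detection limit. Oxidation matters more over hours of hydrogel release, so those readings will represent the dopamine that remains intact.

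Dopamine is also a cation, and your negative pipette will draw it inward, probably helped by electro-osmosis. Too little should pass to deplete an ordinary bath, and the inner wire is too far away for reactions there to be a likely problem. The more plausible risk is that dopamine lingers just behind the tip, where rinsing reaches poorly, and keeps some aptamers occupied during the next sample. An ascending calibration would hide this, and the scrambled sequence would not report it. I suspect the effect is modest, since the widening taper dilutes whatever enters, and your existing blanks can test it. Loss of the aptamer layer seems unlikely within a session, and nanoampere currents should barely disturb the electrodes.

All of this assumes that there will be a signal at the chosen voltage. If the calibration came out flat, could you tell a failed aptamer from an insensitive readout? With only one polarity in a rectifying pore, you could not, because the two current directions sample different ion distributions at the tip.

It takes measurement, rather than deduction, to know which direction is the poor one, and the evidence so far is limited. Negative bias gives more current, but that current often barely responds to aptamer switching. The useful change, of order ten percent, tends to appear in the weaker current at positive bias. The balance may vary with geometry and salt, and sweeping both ways in buffer and dopamine will reveal it.

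I would therefore move the calibration to about +0.5 V and save full sweeps for every standard to confirm that choice. Place one of your blanks after the highest standard as well, so that you see the baseline recover before reusing a pipette.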